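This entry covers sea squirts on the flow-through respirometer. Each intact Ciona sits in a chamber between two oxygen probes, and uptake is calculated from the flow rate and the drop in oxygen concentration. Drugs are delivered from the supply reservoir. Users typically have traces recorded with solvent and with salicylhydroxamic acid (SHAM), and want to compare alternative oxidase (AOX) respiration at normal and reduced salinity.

Base the comparison on what SHAM removes while potassium cyanide (KCN) is present. At high doses, either drug alone can raise an unstressed animal's uptake around two- to threefold, while stress may cancel or reverse the effect. Continuous flow cannot prevent a response within tissue, so vehicle minus SHAM is unreliable on this rig too.

1. Pilot SHAM doses alone and with KCN. Choose the lowest that maximally suppresses cyanide-resistant uptake, to limit side effects. Findings vary between laboratories, so use this pilot to check for stimulation in Ciona.
2. Prepare vehicle, SHAM, KCN and combined reservoirs at both salinities, because drug responses can change with stress. Allow about ten animals per group. Follow cyanide handling rules, collect the outflow and never acidify it.
3. Match solvent, pH and exposure time, and let the outflow stabilise. Otherwise, timing could masquerade as a salinity effect.
4. Pass every solution through an empty chamber to measure background. This will miss side reactions that need tissue.
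5. Fit a drug-by-salinity interaction with mass and run date, since both can shift rates. Report each drug's signed change from its own vehicle so that increases stay visible.
6. Calculate apparent AOX capacity as rate(KCN) − rate(KCN + SHAM), and list rate(KCN + SHAM) as residual uptake. Capacity relies on SHAM's specificity and may exceed the vehicle rate. Normal flux requires oxygen isotope discrimination.
7. Withhold pathway percentages if either drug stimulates or their separate reductions total well over 100%, because the effects are then not simple shares. Even a flat SHAM trace may conceal opposing effects.
8. Test any SHAM-induced rise with catalase, since suppression implicates peroxide. Check siphon responses and oxidative damage, which uptake can miss, and confirm with a second inhibitor or knockout before blaming AOX.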